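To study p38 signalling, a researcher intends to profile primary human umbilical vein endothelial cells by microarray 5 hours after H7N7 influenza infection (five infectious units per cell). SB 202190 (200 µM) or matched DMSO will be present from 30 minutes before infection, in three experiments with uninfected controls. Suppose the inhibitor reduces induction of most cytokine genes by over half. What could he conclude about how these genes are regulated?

Let's put the dose beside the target. SB 202190 inhibits p38 alpha and beta at roughly 50–100 nM in enzyme assays, and about 1–10 µM usually suffices in cells. At 200 µM we are at least twentyfold above that cellular range, so we gain little further p38 inhibition and bring in other targets.

Would those matter here? This compound also inhibits kinases such as RIPK2, GAK and CK1, and at very high concentrations we should expect wider effects, plausibly including JNK signalling, which itself drives cytokine transcription. It also disturbs lysosomes and causes vacuolation. Five and a half hours at this dose could substantially stress or injure primary endothelial cells. These effects could easily halve an induction, so they are large enough to explain the whole observation. Matched DMSO accounts only for the solvent, and uninfected controls cannot show whether a cell has lost the capacity to respond, since many cytokine genes are nearly silent at baseline.

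We also have the drug present before the virus enters. Influenza depends on endosomal trafficking and host transcription, and disrupting either would reduce the viral RNA that triggers the response. At this dose that is a serious possibility, and it would lower most cytokine genes together, just as supposed.

So he could conclude only that 200 µM SB 202190 reduces induction of these genes. Some probably do depend on p38, but this experiment cannot tell us which or by how much. Before running arrays, we would titrate roughly 1–10 µM and choose the lowest dose that blocks phosphorylation of MK2 or HSP27 while preserving viability and viral RNA or nucleoprotein levels. Genes still suppressed under those conditions, and also by a structurally unrelated inhibitor or p38 alpha knockdown, could reasonably be called p38-dependent, whether through transcription, mRNA stability or interferon feedback.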